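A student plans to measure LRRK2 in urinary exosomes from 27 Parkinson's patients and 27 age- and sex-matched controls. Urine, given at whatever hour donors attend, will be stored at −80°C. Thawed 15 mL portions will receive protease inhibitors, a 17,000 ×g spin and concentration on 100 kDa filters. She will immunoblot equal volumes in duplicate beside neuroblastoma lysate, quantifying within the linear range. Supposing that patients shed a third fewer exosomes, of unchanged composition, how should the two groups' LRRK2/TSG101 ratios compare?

I start with LRRK2 and TSG101 leaving the urinary tract in vesicles. Collection hour changes how concentrated the urine is, but dilution affects both proteins equally. To bias the ratio, vesicle composition would have to vary substantially through the day, and the groups would have to attend at systematically different hours. Nothing here suggests that combination.

Next come freezing, thawing and the 17,000 ×g spin. Precipitated salts and uromodulin can drag a sizeable share of vesicles into the discarded pellet, so I would vortex well after thawing. More will stick to the filter. These losses weaken the bands, but they remove both proteins together, and any preference for certain vesicles should apply to both groups.

Could the filter separate them? If vesicles ruptured, free TSG101, at about 45 kDa, might pass through while the much larger LRRK2 stayed. However, most small vesicles survive one thaw, and rupture would have to differ between patients and controls to matter.

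On the blot, then, I expect both bands to average about a third weaker in patients, with wide scatter between donors. Within the linear range that factor cancels, so the two groups' LRRK2/TSG101 ratios should be about the same.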